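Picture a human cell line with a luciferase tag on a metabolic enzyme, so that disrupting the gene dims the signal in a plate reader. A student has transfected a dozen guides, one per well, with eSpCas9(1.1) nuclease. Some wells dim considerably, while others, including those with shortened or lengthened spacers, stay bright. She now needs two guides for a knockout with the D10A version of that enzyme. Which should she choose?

She can't tell yet. A bright well shows that a guide was poor with the nuclease, but that same guide may serve well in a nickase pair. Perhaps its trouble lay in RuvC cutting, which D10A doesn't use, or perhaps a strong partner makes up the difference. It doesn't always happen, so she must check. She should transfect nearby, opposite-strand, PAM-out pairs with the nickase itself and compare signal loss across replicates, corrected for cell number and transfection. Remember that neither nuclease activity nor spacer length alone is grounds for leaving a guide out.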